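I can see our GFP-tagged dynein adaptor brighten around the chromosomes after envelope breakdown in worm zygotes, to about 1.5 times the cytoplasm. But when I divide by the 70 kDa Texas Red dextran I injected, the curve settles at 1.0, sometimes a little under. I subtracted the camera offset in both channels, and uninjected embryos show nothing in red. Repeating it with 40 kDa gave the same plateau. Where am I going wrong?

The likeliest problem is dividing by dextran. In worm zygotes, dextran itself accumulates in the spindle region after envelope breakdown, so the division can cancel a real 1.5-fold enrichment. Different sizes do this, which would explain your 40 kDa result. Exclusion of yolk and organelles is unlikely to account for the brightening, since free GFP stays close to the cytoplasmic level.

The mechanism is unknown and conjugates may differ, so confirm it with yours. The quickest check is to inject it into a strain expressing free GFP. If the dextran brightens more than GFP, keep it only for timing breakdown and switch to a nonreactive, red-labeled polyethylene glycol (PEG). Try 20 to 40 kDa as a first guess, and check that its spindle to cytoplasm ratio starts low and settles near 1.0. Free mCherry also works for the plateau, though it enters intact nuclei. Your uninjected embryos already rule out GFP bleeding into red.

A large measurement region could also average away a small kinetochore pool. Use single planes in late prometaphase and run a line scan along the spindle axis, looking for GFP peaks on the poleward faces of the chromosomes that the reference lacks. Check the whole time course, since dynein adaptors can leave kinetochores as microtubules attach.

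For the next run, normalize each channel to its own cytoplasmic value in every frame before dividing, align embryos on envelope breakdown, and show the undivided curves too. Exceeding PEG indicates enrichment beyond passive entry, but doesn't prove specific binding. If you expect kinetochore binding, deplete the relevant recruiter, such as ROD-1 for the Spindly pathway, and see whether any peaks disappear. Only if the profiles stay flat against a reference that checks out should you report that the adaptor shows no detectable enrichment over a soluble marker.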